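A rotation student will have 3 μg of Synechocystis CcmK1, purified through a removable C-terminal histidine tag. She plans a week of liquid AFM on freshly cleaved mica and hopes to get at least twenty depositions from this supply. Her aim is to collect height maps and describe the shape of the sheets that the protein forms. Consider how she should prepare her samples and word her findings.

**1. Most people would begin by cutting off the tag. How would that affect her week?**

She would run out of protein. The cationic tag helps attach CcmK1 to mica, and without it assembly takes magnesium and around eightfold more material. At 500 ng each, she could make six depositions at best. Her sheets would also be flat, whereas tagged protein gives dished mosaics.

**2. What should she put on the mica?**

She should leave the tag on and apply 50–100 ng in 2 μL of 10 mM MES, 300 mM NaCl, pH 6.5, without magnesium. After 15–30 minutes she can image the unfixed sample, taking profiles from individual scans. She should expect dishes roughly 30 nm across.

**3. May she call the dishes the natural shape?**

No, that is unsettled. Direct contact with mica might flatten a curved sheet, or the tag might help bend a flat one. A claim about native shape would require untagged assemblies examined away from mica. She should keep the tag and describe her results as those of tagged CcmK1 under the stated conditions.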